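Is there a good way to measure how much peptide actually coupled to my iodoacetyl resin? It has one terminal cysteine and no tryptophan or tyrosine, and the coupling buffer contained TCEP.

Yes, the easiest reliable way is to measure uncoupled peptide by reverse-phase HPLC at 214 nm and subtract it from the input. This needs no aromatic residues and separates the peptide from TCEP and released iodide.

Run the starting solution and the pooled flow-through and washes on C18, using roughly 5 to 60% acetonitrile with 0.1% TFA. Multiply each peak area by its sample's total volume, counting any disulfide dimer. The fraction lost, times the input amount, divided by bed volume gives your loading. Include a 1 M NaCl wash so that adsorbed peptide isn't counted as coupled. If you saved no input, remake it at the same concentration.

There are also a few alternatives:

- Amino acid analysis of washed resin is best if you need an absolute figure or have discarded the flow-through. Send blank resin too.
- Fluorescamine works in a plate reader if the peptide has a free N terminus or lysine and the buffer has no Tris or other primary amines. Use your peptide as the standard.
- Ellman's assay only works once the TCEP is gone, because TCEP reduces DTNB. It also interferes with BCA.

Next time, reduce with immobilised TCEP and save samples before and after coupling, ahead of the cysteine quench. Ellman's will then give you an estimate in 15 minutes.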